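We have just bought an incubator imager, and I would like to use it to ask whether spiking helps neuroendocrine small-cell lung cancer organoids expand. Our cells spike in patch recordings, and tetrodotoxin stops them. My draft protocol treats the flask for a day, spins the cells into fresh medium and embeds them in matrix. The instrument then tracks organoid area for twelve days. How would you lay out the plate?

Most people would first compare pretreated and untreated wells, but that can reverse the answer. Cells released from a day of silence can grow more, probably because they have compensated by becoming more excitable.

Lay out three groups: vehicle, your pretreatment, and 1 µM tetrodotoxin kept in the matrix and every feed for all twelve days. Verify that firing stays suppressed in the matrix. Judge dependence on spiking by comparing continuous block with vehicle. Treat the pretreated wells as possibly stimulated, and check for a phospho-CREB surge at several times after washing.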